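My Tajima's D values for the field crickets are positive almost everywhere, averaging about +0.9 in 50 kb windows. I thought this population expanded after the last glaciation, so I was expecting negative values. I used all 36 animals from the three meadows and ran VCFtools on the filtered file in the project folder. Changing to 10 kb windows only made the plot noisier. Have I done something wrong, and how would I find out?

Most likely the filtered file has had its rare variants removed. A minor allele frequency cutoff of 0.05 in 36 animals discards every allele seen three times or fewer, which erases the signal of expansion and pushes D up everywhere.

Check these in order:

- Look for --maf or --mac in the filtering script or log, then run vcftools --counts. If singletons are absent, refilter the raw calls with no frequency cutoff or LD pruning. Reasonable starting settings are --minQ 30 --minDP 8 --max-missing 0.9 on biallelic autosomal SNPs, excluding sites above twice the mean depth.
- If singletons are scarce even in the raw calls, check coverage with --depth. Below roughly 10X, rare heterozygotes get missed, and ANGSD is the better route because it uses genotype likelihoods.
- If both look fine, run a PCA and calculate D for each meadow. Pooling distinct populations can raise D, so report them separately if they split.

Rerun at 50 kb, since window size won't fix a shifted average. If D stays positive after all this, it may be real, because a recent contraction can mask an older expansion. Fitting both histories to the frequency spectrum in dadi or fastsimcoal2 would be the next step.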